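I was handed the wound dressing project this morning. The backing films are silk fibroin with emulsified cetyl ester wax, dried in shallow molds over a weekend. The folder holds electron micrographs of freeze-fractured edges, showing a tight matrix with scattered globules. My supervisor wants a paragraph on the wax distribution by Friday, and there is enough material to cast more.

Above all, I need stained cross-sections under a light microscope. I'll put Sudan III in the wax, recast on the same schedule, and look for red borders against a wax-free blank. I'll also get electron images of both faces, including the mold side, where I wouldn't instinctively expect wax. The existing pictures mostly capture fracture texture, so surface layers could blend right in while globules remain inside. I have little evidence that fibroin does this, but I won't write "dispersed" until the color runs evenly through and both faces agree.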